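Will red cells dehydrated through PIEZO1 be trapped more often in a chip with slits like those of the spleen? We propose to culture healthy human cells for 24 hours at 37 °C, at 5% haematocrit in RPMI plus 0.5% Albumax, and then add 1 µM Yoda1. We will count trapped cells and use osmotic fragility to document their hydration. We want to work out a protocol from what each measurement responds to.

Opening PIEZO1 admits calcium, which activates the Gardos channel. Potassium leaves and water follows. A depleted cell needs a more dilute solution to burst, so fragility shifts toward lower tonicity only once enough loss has accumulated.

Calcium entry and shape change take minutes. Detectable dehydration follows within 30 minutes in saline with 2 mM calcium, but takes about 6 hours in this medium. Early trapping therefore cannot simply be assigned to water loss.

It follows that both measurements belong at 6 and 24 hours, each against DMSO cells incubated equally long. Since a curve describes cells only when sampled, any earlier chip run needs its own curve.

A missing shift could also mean a failed stock or assay. To check both, expose fresh, washed cells at 2.5% haematocrit to 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. This does not measure free drug in culture.

True dehydration implies falling water content, with potassium loss outweighing sodium gain. Confirm late shifts by weighing pellets before and after overnight drying at 80 °C, followed by flame spectroscopy.

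Before adopting a short protocol, divide the usual cells at working haematocrit among medium, medium with calcium raised to 2 mM, and saline. Compare Yoda1 with vehicle at 30 minutes. Sample early if plain medium shifts. Supplement or wait if medium needs the calcium, and wait if only saline or the positive control responds. If everything fails, inspect the drug and assay.

Is extra calcium certain to remove the delay? No. RPMI's 0.42 mM may restrict Gardos activation, but drug binding to Albumax, the higher haematocrit or preculture could also explain it. Late sampling reveals dehydration whichever is responsible, so run the chip at 6 and 24 hours with fragility alongside.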